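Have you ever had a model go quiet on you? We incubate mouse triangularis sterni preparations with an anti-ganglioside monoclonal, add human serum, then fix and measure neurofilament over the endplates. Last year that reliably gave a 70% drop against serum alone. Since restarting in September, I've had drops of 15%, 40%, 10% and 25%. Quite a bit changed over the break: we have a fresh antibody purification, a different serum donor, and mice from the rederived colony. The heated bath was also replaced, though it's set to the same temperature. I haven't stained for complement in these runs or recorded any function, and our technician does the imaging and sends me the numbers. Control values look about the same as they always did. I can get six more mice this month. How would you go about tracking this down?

My best bet is weak complement in the new serum, because donors vary and activity is easily lost through handling. Next comes the antibody, which may have lost activity or aggregated during purification. The mice are third, through altered genotype or background, and the bath is last.

Before using animals, run a CH50 on the serum and compare old and new antibody by ganglioside ELISA. Confirm the genotype if relevant, and put a thermometer in the chamber. Have your technician check that imaging settings and thresholds haven't changed, and look at the images together.

Compare them with last year's, because injured neurofilament can break into fragments that still stain and so measure as preserved. Weaker complement might favour this, though that's unproven. If you see fragments, score terminals blind as continuous, fragmented or absent, checking breaks through the z-stack, and compare the percentage continuous per mouse against serum alone.

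The quickest discriminator among the causes is staining endplates for bound antibody and C5b-9, using leftover tissue if possible. Weak antibody binding points to the purification or the mice. Good binding with little C5b-9 points to serum. If both are strong, look at the measurement, temperature and Ringer calcium, since neurofilament loss depends on calpain.

I'd use three mice to compare current serum against verified active serum on paired hemi-preparations, with antibody throughout. Watch for twitching after adding serum, an early sign of terminal injury. Use the other three to confirm the rescue against serum alone or, if it fails, to compare antibody batches. If proven reagents also fail, try mice from another source.

Once it works, bank that serum in single-use aliquots at −80°C.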